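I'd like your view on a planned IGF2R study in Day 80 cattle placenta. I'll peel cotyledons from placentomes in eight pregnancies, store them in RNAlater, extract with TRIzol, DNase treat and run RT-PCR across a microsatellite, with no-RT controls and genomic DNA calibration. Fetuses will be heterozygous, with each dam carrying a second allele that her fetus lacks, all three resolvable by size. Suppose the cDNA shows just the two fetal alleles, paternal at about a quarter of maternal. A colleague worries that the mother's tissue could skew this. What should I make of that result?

Maternal carryover is plausible because cotyledonary villi interlock with the caruncle, and peeling can bring uterine cells along. Their transcripts would inflate the allele shared by dam and fetus. To turn equal fetal expression into a 1:4 ratio, however, the dam would have to supply three of every five transcripts through that allele alone. If she expressed both alleles equally, her untransmitted allele would then give a peak three times the paternal one. No such peak appears.

A subtler possibility is that IGF2R is also imprinted in the dam, so that her untransmitted allele is the quiet one and understates contamination. That could apply in an individual pregnancy, but she transmits either allele with equal probability. In about half the pregnancies, the diagnostic allele should be her strongly expressed copy, and the chance of it being the quiet one in all eight is 1 in 256. Any residual expression from that copy would make heavy contamination harder still to hide.

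Preferential amplification of the shorter allele could also distort the ratio, but the genomic DNA calibration corrects for this, while the no-RT controls address residual DNA.

The result is best read as real preferential maternal expression in the fetal cotyledon, roughly 80% maternal and 20% paternal, consistent with partial imprinting of IGF2R. The absence of the dam's distinguishing allele across the pregnancies answers the colleague's concern, since undetected traces could shift the ratio only slightly. The bulk measurement leaves open whether paternal expression is low in every cell or confined to some cell types.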